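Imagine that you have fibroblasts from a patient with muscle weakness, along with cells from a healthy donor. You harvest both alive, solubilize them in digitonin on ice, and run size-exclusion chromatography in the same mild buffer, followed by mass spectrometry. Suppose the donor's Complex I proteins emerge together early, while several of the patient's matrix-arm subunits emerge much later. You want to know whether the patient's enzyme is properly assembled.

The detergent here is digitonin, which lets Complex I hold together through its own noncovalent contacts. Had we fixed with formaldehyde and extracted in SDS, even healthy cells could give monomers, probably because this matrix-facing complex acquires too few crosslinks. Our separation needs no such links, and the donor's enzyme came through whole. So read the profiles in the usual way. Calculate each subunit's share of signal in the assembled peak and compare patient with donor across replicates. A consistent shift toward later fractions supports defective assembly or stability.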